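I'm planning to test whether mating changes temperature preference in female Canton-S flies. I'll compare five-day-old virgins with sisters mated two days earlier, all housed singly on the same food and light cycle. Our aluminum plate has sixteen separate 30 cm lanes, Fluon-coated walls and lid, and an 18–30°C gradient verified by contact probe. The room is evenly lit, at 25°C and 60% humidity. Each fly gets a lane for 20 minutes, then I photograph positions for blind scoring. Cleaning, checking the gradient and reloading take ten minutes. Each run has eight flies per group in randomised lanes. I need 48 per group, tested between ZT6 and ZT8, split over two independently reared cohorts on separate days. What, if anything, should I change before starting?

Sixteen lanes and a 30-minute cycle allow four runs between ZT6 and ZT8. The experiment needs 96 flies, or six runs, so three runs on each day take 90 minutes and leave half an hour spare. Age, family, housing and food are matched, and both groups share every run in randomised lanes. On its face, the design is ready.

If it were carried out properly and still gave a misleading answer, the likeliest reason would be that position reflected movement more than preference. Flies slow down in the cold and can accumulate there, and mating can alter activity. However, 18°C is well above the temperature that immobilises them, and 20 minutes is ample for a walking fly to cross 30 cm repeatedly. I would not expect serious trapping on this gradient. A single photograph is a noisy measure of each fly, but 48 per group should reveal a moderate shift, even if a subtle one escapes.

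Moisture could also draw flies to one end. Air at 25°C and 60% humidity has a dew point near 17°C, so the cold end should stay dry, if narrowly. Relative humidity will still be higher there, as on any ordinary thermal plate. That limits claims about the sensory mechanism, but does not call for rebuilding this assay.

The Fluon should keep flies on the surface whose temperature was measured, and separate lanes prevent them from clustering. Even lighting removes a competing cue, while cleaning and checking between runs deal with odours and drift. Mated females might seek somewhere to lay, but bare aluminum offers no favoured substrate. The remaining practical concern is that a female exposed to a male may not have mated, which would dilute any difference.

I would start as planned, with three runs per cohort, and compare the groups with run as a blocking factor. Unless copulation is already being observed, keep each female's housing vial and confirm that larvae appear for the mated group only. I am fairly confident that this is a sound test of whether mating shifts preference at that time of day, and I see nothing that warrants changing the design.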